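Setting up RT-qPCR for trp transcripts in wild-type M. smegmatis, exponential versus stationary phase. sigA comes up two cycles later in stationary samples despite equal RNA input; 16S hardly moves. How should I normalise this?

I'd normalise to 16S here, with equal RNA input as a cross-check. sigA mRNA is known to fall in stationary phase, and using it would inflate your stationary trp values about fourfold.

- Make cDNA with random primers from equal amounts of DNase-treated RNA, and include no-RT controls.
- Dilute the cDNA roughly 1:1,000 to 1:10,000 for 16S, aiming for a Cq around 15 to 20, because very early curves make baseline correction unreliable. About 1:10 is a reasonable start for trp.
- Run a dilution series from each phase to confirm 90 to 110% efficiency and exclude PCR inhibition.
- Use at least three biological replicates, harvested at a fixed OD or time into stationary phase, and do statistics on the ΔCq values.

Total RNA is mostly rRNA, so steady 16S largely confirms equal loading and reverse transcription. Your result is therefore abundance relative to rRNA rather than per cell, since ribosome content also falls as growth stops.

Plot sigA against 16S alongside the trp genes. If they also drop about fourfold, that may just reflect the general decline in mRNA. To claim a modest trp-specific change, test three or four other reference mRNAs and use the geometric mean of the most stable.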